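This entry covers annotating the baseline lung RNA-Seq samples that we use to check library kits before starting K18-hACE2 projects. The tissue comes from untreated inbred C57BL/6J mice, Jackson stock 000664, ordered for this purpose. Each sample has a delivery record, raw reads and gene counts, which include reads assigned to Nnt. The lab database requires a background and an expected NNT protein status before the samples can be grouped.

These reads come from whichever alleles a mouse inherited, and inbred C57BL/6J parents pass on only deleted Nnt. Uncertainty arises when another strain enters the pedigree. K18-hACE2 mice, founded on C57BL/6J × SJL/J, need their genotypes established even when purchased directly. The baseline animals are the inbred strain itself, so annotate them normally.

1. Match each sample to its delivery record, so that the entry can be traced to an animal.
2. Enter C57BL/6J and stock 000664, because that number identifies the inbred strain, with no mixed founders to account for.
3. Enter homozygous Nnt deletion, noting that it is inferred from the strain. The deletion is fixed in this stock, so individual PCR or exon searches are unnecessary.
4. Enter full-length NNT as expected to be absent. Reads assigned to Nnt do not contradict this, because the retained exons are still transcribed.
5. Group the samples as one background and proceed with routine quality checks, keeping kit and batch recorded because those are the differences being examined.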